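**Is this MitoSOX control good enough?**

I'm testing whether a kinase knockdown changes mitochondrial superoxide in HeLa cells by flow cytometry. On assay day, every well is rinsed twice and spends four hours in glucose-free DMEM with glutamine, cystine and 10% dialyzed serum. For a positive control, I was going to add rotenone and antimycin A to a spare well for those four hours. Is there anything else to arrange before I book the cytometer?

**Best answer**

Your plan is fine. This control can disappoint when glycolytic cancer cells spend hours with the inhibitors in medium containing glucose. The signal may then barely move even at high doses, probably because glucose keeps supplying ATP and the NADPH used in antioxidant defense. Your assay medium has no glucose, and the rinses and dialyzed serum take care of carryover, so just add the drugs as you intended.

1. Grow the cells normally until assay day.
2. Supplement some assay medium with 0.5 µM rotenone and antimycin A. The reference dose of antimycin is 100 µM, which is high, so try 1–10 µM alongside it and keep the lowest that works.
3. Do your two rinses with warm PBS and add the mixture. Give a neighboring well assay medium with the same amount of solvent.
4. Incubate for your four hours.
5. Stain with 5 µM MitoSOX for 30 minutes, preferably in a buffer that also lacks glucose. Standard HBSS contains it. Use less dye if the staining isn't mitochondrial.
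6. Wash, add a spectrally compatible viability dye, and run the samples promptly.
7. Compare the median fluorescence of live cells in the inhibitor and solvent wells.

Keep an eye on survival throughout the plate. Cells with abundant SLC7A11, the cystine transporter, can die within 4–6 hours in a medium like yours, so shorten the incubation if the live gate empties. Death doesn't itself demonstrate superoxide. If you need evidence of specificity, check that overexpressing SOD2 suppresses the shift.

Evidence on how much the medium matters is limited and varies between labs, so use the first run to measure the shift in your own cells. If it is clear, carry on with the knockdown samples.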